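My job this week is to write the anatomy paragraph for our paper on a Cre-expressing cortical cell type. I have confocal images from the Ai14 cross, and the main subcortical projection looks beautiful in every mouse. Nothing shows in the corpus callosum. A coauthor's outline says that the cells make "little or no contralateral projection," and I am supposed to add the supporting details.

What would a sparse crossing projection look like in these images? It might look exactly like this. Many axons packed together can shine even when each is too dim to see alone, so the main tract gives me no assurance. Any branches reaching the other cortex would also be lost among that side's own red fibers. More mice would just repeat the problem.

For now I will write, "We saw no reporter-labeled callosal axons, which does not exclude a contralateral projection, because this reporter can miss fibers."

To say more, I need brighter labeling from one hemisphere. I will start with 200 nL of AAV2-CAG-Flex-ArchT-GFP and wait three to four weeks. I want several source areas and some large injections, because a small one could easily miss crossing cells. Once I know the green somata are tdTomato-positive and stay within the correct layer and side, I will search consecutive sections of the callosum and the mirror-image cortex.

The evidence for this failure is narrow, and our negative may hold. If so, I will report where and how much we injected.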